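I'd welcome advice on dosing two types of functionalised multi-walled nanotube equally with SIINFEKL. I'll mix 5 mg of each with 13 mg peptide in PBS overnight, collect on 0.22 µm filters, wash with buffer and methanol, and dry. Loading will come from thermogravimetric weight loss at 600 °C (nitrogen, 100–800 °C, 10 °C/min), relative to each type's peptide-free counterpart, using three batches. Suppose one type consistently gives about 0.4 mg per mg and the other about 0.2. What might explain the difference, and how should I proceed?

Let's check that the numbers are physically reasonable. We offer 2.6 mg of peptide per mg of nanotube and retain 0.2 to 0.4, so supply isn't limiting. With a rough surface area of 100 to 300 square metres per gram and around 1 mg of peptide per square metre, we expect a few tenths of a mg per mg. Differences in accessible area and surface chemistry could readily give a twofold gap. SIINFEKL is nearly neutral in PBS, so debundling, hydrophobic contact and local charge pairing may matter more than net attraction.

Could the thermogravimetry create that gap? Peptide leaves some char under nitrogen, and the nanotubes' own functional groups also lose mass. Simple subtraction gives us the peptide fraction multiplied by the difference between the fractional losses of pure peptide and bare carrier. If peptide loses roughly 80 percent and the carriers lose 10 and 20 percent, those factors are 0.7 and 0.6. That affects absolute loading but shifts the comparison by only about 17 percent. To explain a twofold gap, the second carrier would have to lose about 45 percent by itself, which our peptide-free traces would make obvious.

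We could also be trapping peptide aggregates on the filter. That would require about an extra milligram to survive both washes, reproducibly and with just one carrier. It seems unlikely, and a peptide-only filtration would check it cheaply.

So we should treat the difference as real, most likely reflecting surface chemistry and accessible area. We can run pure peptide to correct the loadings and confirm them by amino acid analysis before dosing by peptide content. If the figures hold per mg of nanotube, each microgram of SIINFEKL needs 2.5 or 5 µg of carrier, meaning 3.5 or 6 µg of loaded material. Because equal peptide then brings unequal carrier, we should include unloaded nanotubes at each corresponding dose.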